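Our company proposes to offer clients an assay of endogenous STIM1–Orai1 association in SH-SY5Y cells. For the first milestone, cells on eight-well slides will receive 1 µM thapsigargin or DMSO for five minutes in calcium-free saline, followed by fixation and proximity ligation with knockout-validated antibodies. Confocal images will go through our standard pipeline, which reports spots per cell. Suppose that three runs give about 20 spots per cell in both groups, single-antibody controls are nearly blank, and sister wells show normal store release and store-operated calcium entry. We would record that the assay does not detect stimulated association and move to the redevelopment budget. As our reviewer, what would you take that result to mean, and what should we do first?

A flat result can arise anywhere between the saline and the software. Calcium-free saline can slowly drain stores and activate the controls, but five minutes is short, and normal release in sister wells argues that the stores were still loaded. DMSO is present in both groups and is unlikely to mimic thapsigargin. The calcium entry also tells us that the drug works and that STIM1 very probably engages Orai1.

The antibodies are knockout-validated, and the nearly blank controls argue against stray probe signal. Those controls do not exclude chance proximity between the two real proteins, which could supply some resting spots. Fixation or complex formation might hide an epitope, but nothing yet points specifically to that.

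Now consider what amplification adds besides brightness. It turns each detected pair into a DNA ball approaching a micrometre across. Store depletion gathers STIM1 and Orai1 into junctions only a few hundred nanometres wide, so several products at one junction, or at neighbouring junctions in these small cells, can merge into one spot. The pipeline then counts that object once, however large or bright it is. Twenty scattered products and twenty clusters of products would receive the same score.

This matters because clustering is the very response you are trying to measure. If merging is responsible, stimulated cells should have larger, brighter spots and more total signal, and that information should already be in your images. Results differ between labs, however, with store depletion giving larger spots in some and more spots in others.

I would read this as unchanged spot counts, with a substantial but unproven risk that merged spots conceal increased association. Hold off on recording failure or spending the redevelopment budget. First reanalyse the existing raw images for background-subtracted, integrated ligation fluorescence per cell, comparing treatments within each run. Use only unsaturated images acquired with matching settings.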